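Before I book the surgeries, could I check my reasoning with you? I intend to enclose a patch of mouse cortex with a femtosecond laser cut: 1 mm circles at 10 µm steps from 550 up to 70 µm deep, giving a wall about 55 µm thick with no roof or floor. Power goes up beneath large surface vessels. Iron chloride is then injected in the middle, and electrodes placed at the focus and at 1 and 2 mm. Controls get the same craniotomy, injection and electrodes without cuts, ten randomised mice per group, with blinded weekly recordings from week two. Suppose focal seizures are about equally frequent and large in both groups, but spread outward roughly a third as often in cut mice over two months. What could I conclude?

The alternative I would consider first is vascular damage. If the laser left the enclosed cortex short of blood, a sickly focus might spread less regardless of which connections were cut. To explain a threefold difference, though, ischaemia would have to weaken the focus substantially, and you would expect fewer or smaller local seizures, which your scenario excludes. The geometry also helps you. Cortex is supplied by vessels that descend from the surface, and your cut spares the top 70 µm and has no floor, so most vessels entering the island should remain intact. Raising the power beneath large vessels compensates for the light they absorb and scatter. Some capillary loss and small bleeds along the wall are likely, but chronic starvation of the whole patch is a poor explanation.

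I would also ask whether the outer electrodes could be missing seizures because the laser damaged the tissue beneath them. That would require injury extending about 0.5 and 1.5 mm beyond a wall only 55 µm thick. Femtosecond ablation is tightly confined, so this is unlikely, especially at 2 mm, and normal background activity on those channels would settle it.

Your reasoning holds. Provided the difference is consistent across mice, you could conclude that the encircling cut reduces outward propagation of iron-induced seizures by roughly two thirds over the two months, without detectably suppressing the focus. Interruption of horizontal connections in the upper and middle layers is the likeliest mechanism. The remaining spread is unsurprising with deep layers and subcortical routes intact, although these recordings would not identify its path. The result would demonstrate partial containment, while preservation of normal function inside the ring would need its own test. I would book the surgeries.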